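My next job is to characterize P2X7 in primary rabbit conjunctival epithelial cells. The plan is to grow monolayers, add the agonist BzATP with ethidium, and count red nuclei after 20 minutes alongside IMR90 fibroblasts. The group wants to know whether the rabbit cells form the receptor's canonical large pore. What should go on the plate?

Most people would compare the final ethidium counts and call a match a pore. But monolayers of the human corneal line HCLE match fibroblasts on that count while starting later and admitting no detectable TO-PRO-3, a larger dye that the canonical pore should pass. I can't tell from a human line what rabbit cells will do, so I need both dyes.

I'll give each dye separate wells of both cell types, including vehicle and selective P2X7 antagonist wells. After adding 100 µM BzATP, I'll image continuously for 20 minutes at 37°C and 5% CO2, noting time to first uptake and percent positive. Only attached cells count, since shedding ones take up TO-PRO-3 even when the monolayer doesn't.

The fibroblasts must show antagonist-sensitive entry of both dyes, or I fix the assay. That same pattern in the rabbit cells supports the pore. Uptake the antagonist doesn't reduce won't be credited to P2X7. If ethidium alone enters, I'll leave the pore question open and write that there was ethidium uptake without detectable TO-PRO-3 entry under these conditions.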